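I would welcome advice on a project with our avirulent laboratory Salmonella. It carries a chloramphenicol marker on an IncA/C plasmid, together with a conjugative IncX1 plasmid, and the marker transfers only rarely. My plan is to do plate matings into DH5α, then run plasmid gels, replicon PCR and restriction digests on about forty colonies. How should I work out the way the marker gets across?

Spread those colonies over several recipients. A donor of this kind can give mainly apparent fusions in one strain, mainly helper carrying the marker in another, and mainly the original replicon without helper in a third. DH5α alone could conceal routes. Labs don't all get the same results, so test this with your donor.

Start four separate donor cultures and mate each with every recipient. Don't let one strain represent its species or recA type, since neither predicts the outcome. Type colonies from all the matings, keeping track of both parents. Products that sort by culture call for more independent matings, while products that sort by recipient call for keeping several strains.

Next, transform representatives into a plasmid-free laboratory host and compare their digests with the original plasmids'. IncA/C arriving alone doesn't prove self-transfer. In that host, test the original IncA/C by itself, with IncX1, and with transfer-defective IncX1. Transfer only with working IncX1 shows dependence.

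Write up each recipient individually, and claim nothing for untested strains, even if yours all agree.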